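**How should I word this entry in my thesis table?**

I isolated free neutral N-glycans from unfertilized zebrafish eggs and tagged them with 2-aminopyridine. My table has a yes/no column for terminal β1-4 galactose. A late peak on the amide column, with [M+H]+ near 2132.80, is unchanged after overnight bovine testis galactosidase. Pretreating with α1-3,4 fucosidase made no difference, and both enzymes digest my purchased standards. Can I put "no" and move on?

**Best answer**

Traces like yours can arise when the egg adds another β1-4 galactose to the galactose of each Lewis x antenna. The resulting Galβ1-4Gal end is resistant to bovine testis galactosidase, despite the enzyme's name, and it makes the fucose resistant too. Ordinary standards will still digest perfectly, so you cannot put "no."

Your mass is a useful clue. Using 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076, it fits Hex7HexNAc3dHex2. With one core GlcNAc, two Lewis x antennae and the core account for only five hexoses. The other two could be caps, although extra mannose or different branching remains possible.

Look for a Hex2HexNAc1dHex1 fragment by MS/MS, then establish linkage. *Streptococcus pneumoniae* galactosidase might work, but these observations do not establish that, so check it on a known capped glycan. If it passes, run that enzyme, fucosidase and galactosidase in turn, with inactive controls, expecting losses of 162, 146 and 162 Da per capped antenna. Authentic standards or methylation analysis and NMR are alternatives. Until then, write "resistant, unresolved."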